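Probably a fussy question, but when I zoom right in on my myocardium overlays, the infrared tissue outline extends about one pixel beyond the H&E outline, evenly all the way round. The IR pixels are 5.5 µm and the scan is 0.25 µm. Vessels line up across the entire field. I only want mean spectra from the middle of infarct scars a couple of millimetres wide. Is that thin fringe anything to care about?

No, that fringe is expected. Infrared resolution is roughly 5 to 15 µm in the fingerprint region, and pixels only partly covered by tissue still register absorbance, so the outline spreads slightly beyond the much sharper H&E edge. An even rim, with vessels matching across the field, means the registration is good.

One pixel is only about 0.3% of the width of a 2 mm scar, so keep the alignment as it is. Draw your regions about 50 to 100 µm inside the scar boundary to avoid mixing in border zone muscle, leave out tears, folds and vessel lumens, and take your means.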